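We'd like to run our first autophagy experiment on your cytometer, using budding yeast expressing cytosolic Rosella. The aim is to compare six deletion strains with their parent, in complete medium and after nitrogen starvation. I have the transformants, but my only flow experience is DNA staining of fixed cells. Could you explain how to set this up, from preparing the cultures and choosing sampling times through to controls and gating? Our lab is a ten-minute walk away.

Run the cells live, because fixation destroys the pH gradient Rosella reports. Pilot the parent and atg1Δ first.

1. Grow three transformants per strain to OD600 0.5, maintaining plasmid selection.
2. Wash half twice into SD-N and keep the rest in log phase. Sample at 0, 4 and 8 hours, adding overnight if the shift is weak.
3. Bring untransformed cells and, ideally, single-color controls. Carry everything in its own medium at room temperature. The walk is harmless.
4. Dilute to OD600 0.1 and vortex. Use 488 nm excitation for green and preferably 561 nm for red.
5. Gate on scatter, singlets and red-positive cells, excluding dead cells with DAPI, and collect 20,000.

Compare median red/green ratios, which rise with autophagy. Keep scatter gates generous, since starvation changes cell size.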